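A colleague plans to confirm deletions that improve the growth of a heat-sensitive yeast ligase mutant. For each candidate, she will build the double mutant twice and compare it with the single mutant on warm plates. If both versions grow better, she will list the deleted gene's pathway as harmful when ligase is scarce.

The plan tests reproducibility, but it assumes that the ligase is still scarce. With cdc9-1 and a RAD14 deletion, that assumption fails: the double mutant keeps its ligase at restrictive temperature, and separately built strains can do the same. Whether other deletions behave this way is uncertain, so her candidates need checking.

She should first dissect fresh tetrads and score them after three to five days at 25°C or 30°C. That catches wrong screen calls. The essential addition is an immunoblot of those very isolates, alongside wild type and the single mutant, with a loading control. Mid-log cultures grown at 25°C should spend three hours at 35°C, with parallel cultures at the temperature that gave rescue.

Any double mutant with more ligase than the single should be listed as rescue associated with restored protein. Equal depletion still leaves room for a bypass suppressor, so she should delete another gene dedicated to the pathway and add back the original one. A pathway goes on her list only when ligase stays low, the second deletion rescues and add-back removes the rescue.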